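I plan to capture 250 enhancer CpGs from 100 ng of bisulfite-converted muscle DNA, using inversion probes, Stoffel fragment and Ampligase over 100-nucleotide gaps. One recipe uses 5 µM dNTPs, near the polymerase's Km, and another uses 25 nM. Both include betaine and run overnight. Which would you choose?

**Best answer:** The first recipe optimises one step's speed rather than the final product, and useful output often turns downward as drive increases. In silver-enhanced Raman measurements, for instance, piling on berberine weakens its signal, possibly by preventing the particle clusters that amplify it.

Your dNTPs could overshoot similarly. Quicker synthesis may favour empty and chimeric circles, wasting reads and making good enhancer probes seem dead.

Choose 25 nM, for 16 hours near 50 °C. With these enzymes, 5–50 nM can produce more inserts than higher levels, regardless of Km. Some protocols do succeed with more, so verify this by sequencing a 5, 50 and 500 nM series. Look for a high insert fraction, then maximum target coverage, and be prepared to use only half of an unbalanced panel.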